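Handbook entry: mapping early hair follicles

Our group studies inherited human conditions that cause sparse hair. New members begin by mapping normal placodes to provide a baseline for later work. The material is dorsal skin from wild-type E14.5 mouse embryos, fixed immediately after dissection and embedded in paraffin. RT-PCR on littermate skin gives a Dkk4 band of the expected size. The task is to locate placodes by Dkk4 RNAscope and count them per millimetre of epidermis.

Use Dkk4 as planned, with the ordinary RNAscope controls. This marker becomes a problem in uncultured human fetal skin, where placodes can be blank despite a positive RT-PCR result. These blocks contain embryonic mouse skin, whose placodes express it abundantly, so there is no need to prepare WNT-stimulated explants to validate the probe.

1. Confirm the stage and orientation of each block. Primary placodes are present on the back at E14.5, and cutting perpendicular to the surface makes their thickening easy to recognise.

2. Cut sections about 5 µm thick and sample them at a fixed interval wider than a placode. This prevents the same structure from being counted twice.

3. Select the mouse Dkk4 probe. Hybridisation depends on sequence, so check the species on the tube.

4. Include neighbouring sections with the mouse Ppib positive control and the dapB negative control. The first checks RNA quality, and the second shows the background.

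5. Follow the manufacturer's retrieval, protease, hybridisation and amplification steps, then counterstain. Keep conditions identical between slides, since uneven pretreatment changes both signal and morphology.

6. Score a placode wherever a focal group of basal epidermal cells stains clearly above background. Expect strong patches separated by largely unstained epidermis. Set the scoring rule beforehand so that different readers count alike.

7. Divide the count by the length of epidermis examined, and average within each embryo. The embryo is the biological replicate. Sample the same body region throughout, because placodes do not emerge everywhere at once.

8. Investigate blank slides as a probable technical or staging fault. If Ppib is weak, review fixation and pretreatment. If it is strong, check the Dkk4 probe, the embryo's stage and whether the section crosses any placodes.

When the controls pass, report the Dkk4-positive foci as placodes and use their frequency as the baseline.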